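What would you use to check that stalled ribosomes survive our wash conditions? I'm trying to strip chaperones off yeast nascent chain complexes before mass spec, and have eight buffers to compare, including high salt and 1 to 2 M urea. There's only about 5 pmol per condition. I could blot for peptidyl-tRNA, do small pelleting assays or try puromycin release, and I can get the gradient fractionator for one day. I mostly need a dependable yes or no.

I'd screen all eight by pelleting, then use the gradient day to confirm the best two or three. A peptidyl-tRNA blot alone can look fine after the ribosome has fallen apart, and puromycin can give false negatives because many stalled complexes react poorly.

Treat about 1 to 2 pmol per buffer for your real wash time, including an untreated control and one disrupted with EDTA and RNase A. Spin through 25 to 30% sucrose in your normal magnesium buffer, at about 100,000 rpm for an hour at 4 °C in a TLA-100. Run equal proportions of input, supernatant and pellet on neutral Bis-Tris, and probe for the nascent chain, a protein from each subunit and a chaperone such as Ssb. I'd pass a buffer if peptidyl-tRNA recovery is at least about 80% of the control. Urea exposure may make that band run slightly faster, so don't fail a wash on that alone, but check that RNase A gives the same size of free chain as in the control.

Free 60S subunits carrying peptidyl-tRNA can also pellet, as can aggregates, so the gradient gives the final yes. Run the remaining material beside an untreated sample on 10 to 40% sucrose, about 2.5 hours at 39,000 rpm in an SW41, and look for the chain in the 80S peak. Three pmol is only about 0.15 A260 units, so blot the fractions too.

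Keep magnesium around 10 mM in the high-salt washes, since salt splits ribosomes much more readily when it is low.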